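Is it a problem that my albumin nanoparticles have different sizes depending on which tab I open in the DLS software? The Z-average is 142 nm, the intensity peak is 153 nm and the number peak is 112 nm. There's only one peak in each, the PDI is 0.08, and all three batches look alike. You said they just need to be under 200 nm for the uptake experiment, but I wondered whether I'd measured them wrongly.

It isn't a problem, and nothing here suggests you measured them wrongly. The tabs describe the same measurement in different ways. The Z-average is an overall intensity-weighted mean, while the intensity peak comes from a different fit and is often slightly higher. Both favour larger particles, which scatter much more light. The number distribution is recalculated to count each particle equally, so it comes out smaller.

With one peak, a PDI of 0.08 and three matching batches, your particles are uniform, reproducible and under 200 nm by every measure. Report the Z-average and PDI, as the mean and standard deviation across batches, since those depend on the fewest assumptions. You can go ahead with the uptake experiment.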